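Can a response be real and still score zero? Heart muscle cells grown from human stem cells can answer a drug by switching on genes associated with enlargement, yet cover no more of the dish, possibly because they are flat and immature. A screen of cell area calls that drug inactive.

Likewise, a rat meant to hold its snout in a port until a cue often pulls out early, then returns. Counting only completed trips to the reward misses these impulses. Both scores demand that a process go further than the event of interest.

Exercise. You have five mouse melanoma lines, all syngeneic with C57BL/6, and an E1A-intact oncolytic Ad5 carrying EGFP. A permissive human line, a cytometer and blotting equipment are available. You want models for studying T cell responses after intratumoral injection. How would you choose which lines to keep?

Solution. The convenient signs of infection also lie beyond the event we need, so they can miss cells that stop partway. Early viral expression corresponds to the heart cell's transcripts or the rat's withdrawal, and fluorescence or death to enlargement or the finished trip. Selecting green or dying cultures would undercount entry and could discard a useful model.

A mouse line lacking EGFP, hexon and killing can still express E1A, raise MHC I and CD80, and respond in vivo, although how commonly is unknown. Infect at 0, 10, 100 and 1,000 PFU per cell beside the human line. Blot for E1A at 24 and 48 hours, including an immediately washed sample for carryover. Keep every line with new E1A, then confirm efficacy in immunocompetent mice.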